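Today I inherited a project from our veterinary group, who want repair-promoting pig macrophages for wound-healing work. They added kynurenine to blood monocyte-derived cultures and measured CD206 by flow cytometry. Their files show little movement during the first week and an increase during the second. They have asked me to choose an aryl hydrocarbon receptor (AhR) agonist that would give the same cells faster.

The week of silence is what catches my eye. It is long enough for macrophages to turn kynurenine into quinolinate, the likely driver of this response in mice. If pig cells do likewise, an AhR agonist could miss the mechanism, and quinolinate itself might be the shortcut.

My central experiment will therefore be vehicle, kynurenine and quinolinate, each with and without UPF648 to inhibit kynurenine 3-monooxygenase. Losing the kynurenine response while keeping the quinolinate response would show that conversion is needed. I cannot assume the drug's potency in pigs, so I must see quinolinate fall and the cells stay viable.

To time that properly, I need a pilot. I will compare vehicle with matched doses of both metabolites and of NAD+, which tells me whether activity lies further downstream. I will start at 20 µM, check that this is reasonable for the tissue, and sample across both weeks. A real mediator ought to get there first.

Alongside it, I will trace isotope-labeled kynurenine in cells and medium by mass spectrometry and choose endpoints from the labeled quinolinate curve. Wound cells might divide the pathway between them, so I will also assay fibroblasts alone and transfer their conditioned medium to macrophages.

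CD206 will not tell me what these cells do. I will measure CD8 proliferation, beginning around five T cells per macrophage and settling where controls scarcely suppress. Repair will need its own assay.

Receptors come last. My hypothesis is that secreted quinolinate activates NMDA receptors, causing Foxo1 phosphorylation and loss, which releases PPARγ. An NMDA agonist should then imitate quinolinate and add little to it, and antagonists or knockdown should erase the effect. I want the knockdown because this assignment leans on drugs and mouse cells.

I have not ruled out AhR. If I find no quinolinate, or kynurenine works despite proven inhibition, I will look at direct signaling and other metabolic branches.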